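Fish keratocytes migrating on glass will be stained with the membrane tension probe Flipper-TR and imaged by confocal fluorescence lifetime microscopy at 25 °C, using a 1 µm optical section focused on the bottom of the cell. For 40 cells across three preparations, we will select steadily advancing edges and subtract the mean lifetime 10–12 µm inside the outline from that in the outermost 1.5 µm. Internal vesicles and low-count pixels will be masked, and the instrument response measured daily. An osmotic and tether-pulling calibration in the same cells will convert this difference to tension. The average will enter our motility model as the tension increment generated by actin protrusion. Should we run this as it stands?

Masking and daily instrument response measurements deal with vesicles, dim pixels and drift, while subtraction within each cell removes uniform offsets. Motion is modest, since an edge advancing at 0.2 µm per second takes several seconds to cross the outer band. The harder question is whether the two regions sample comparable membrane.

A keratocyte lamellipodium is only about 0.1–0.2 µm thick, so a 1 µm section collects its upper and lower membranes almost equally. At 10–12 µm inside the outline, the region is likely to reach the cell body, which is several micrometres tall. There the upper membrane leaves the section. The subtraction would then compare a mixture of free and substrate-facing membrane with mostly substrate-facing membrane.

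That matters because Flipper-TR reports lipid packing, which depends on composition as well as tension. If the two surfaces differed by just 0.2 ns, the change in mixture would produce about 0.1 ns with no tension gradient. For comparison, total keratocyte tension is of the order of a few tenths of a millinewton per metre. At an illustrative 1 ns per mN/m, a gradient amounting to a fraction of that tension also gives about 0.1 ns or less. The artefact could therefore rival the signal.

The calibration cannot separate them, because it measures how lifetime changes with tension, not whether two regions have equal lifetimes at equal tension. Averaging 40 cells would only make a shared bias more precise. Nor is a spatial difference necessarily the increment the model needs, since any tension that protrusion adds throughout the membrane cancels in the subtraction.

I would not run this as it stands. Measure the same cells before and just after acutely arresting protrusion, and use the calibrated change at the edge as the estimated increment. Restrict that comparison to lamellipodium that remains thin and spread, and check the change against tether force, since arrest could itself alter lipid packing.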